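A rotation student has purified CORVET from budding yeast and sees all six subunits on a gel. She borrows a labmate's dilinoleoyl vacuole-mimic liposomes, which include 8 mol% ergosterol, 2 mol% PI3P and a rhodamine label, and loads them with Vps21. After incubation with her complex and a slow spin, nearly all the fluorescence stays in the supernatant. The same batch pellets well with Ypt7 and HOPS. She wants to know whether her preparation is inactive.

The telling detail is the 2 mol% PI3P, about a fifth of what yeast CORVET needs to tether efficiently.

**Question 1. Does the HOPS control show that her protein is at fault?**

No, it shows only that the assay works. HOPS tethers Rab-bearing membranes of many compositions, whereas CORVET also depends on the lipids and needs about 10 mol% PI3P. A perfectly good preparation could give her result.

**Question 2. What should she make instead, and would PC, PE and extra PI3P be enough?**

She should keep every component and take the extra PI3P out of the PC share. In mol%, that gives 10 long-chain PI3P, 37.6 dilinoleoyl PC, 18 dilinoleoyl PE, 18 soy PI, 4.4 dilinoleoyl PS, 2 dilinoleoyl PA, 8 ergosterol, 1 diacylglycerol and 1 rhodamine PE.

Dilinoleoyl PC/PE is inadequate even with abundant PI3P, and which of the other ingredients matter is unknown. Palmitoyl-oleoyl lipids are also unsuitable, probably because they pack more tightly.

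**Question 3. How should she retest the preparation?**

She should extrude the new mixture to 100 nm and add one prenylated Vps21, as its GDI complex, per 1,000 lipids. Loading takes 30 minutes at 30 °C with 1 mM GTP and 20 mM EDTA, after which she adds 25 mM magnesium chloride. Next, she incubates 0.17 mM lipid with 100 nM CORVET for 10 minutes at 27 °C, reads the fluorescence, spins for 5 minutes at 2,500 × g and reads the supernatant. The tethered fraction is 1 − (second reading / first reading), which she compares with buffer-only and Rab-free samples.

The 10 mol% figure has narrow support and is not an exact threshold. She can check it under her own conditions with a series reaching at least 10 mol%, keeping PC plus PI3P at 47.6 mol%.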